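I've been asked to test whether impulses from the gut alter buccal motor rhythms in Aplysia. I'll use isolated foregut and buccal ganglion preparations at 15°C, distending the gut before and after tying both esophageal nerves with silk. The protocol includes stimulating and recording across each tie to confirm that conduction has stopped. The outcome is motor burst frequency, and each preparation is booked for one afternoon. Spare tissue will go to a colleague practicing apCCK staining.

Does anything here need longer than an afternoon? A tie on this nerve does need time when the aim is to locate cell bodies from a change in apCCK staining. In a living animal, the ganglion side fades after three days, with no detectable buildup on the gut side, so an early fixation can miss the result.

My outcome, though, is burst frequency. The ties only have to stop impulses, and the recordings already in the protocol establish that on the spot. Nothing I conclude will depend on how the spare tissue stains. The afternoon schedule is right, and I'll work in this order.

1. I'll anesthetize the animal with 333 mM MgCl2 at about half its body weight, then remove the foregut and buccal ganglia with both esophageal nerves intact.
2. I'll pin the preparation in artificial seawater at 15°C and wash out the magnesium so that synaptic activity can recover.
3. I'll place loose silk loops around the esophageal nerves, cannulate the gut, and position the electrodes, including one on a buccal motor nerve. Placing the loops now will mean less disturbance later.
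4. Once activity is steady, I'll record a baseline and several distensions of a fixed volume, with rests between them. I'll also record the impulses evoked along each esophageal nerve.
5. I'll tighten both loops and confirm, as planned, that those impulses no longer cross the ties.
6. After any firing provoked by the tying has settled, I'll take a new baseline and repeat the distensions with the same volume and spacing.

For each trial, I'll subtract the preceding baseline burst frequency from the frequency during distension. I'll average those responses within each preparation and compare them before and after tying, treating the animal as the replicate. I can book the rig for single afternoons and begin.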